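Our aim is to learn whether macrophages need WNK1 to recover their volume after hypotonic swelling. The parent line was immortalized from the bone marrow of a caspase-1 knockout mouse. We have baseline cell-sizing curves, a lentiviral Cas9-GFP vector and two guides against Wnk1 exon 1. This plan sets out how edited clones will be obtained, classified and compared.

We will use ordinary editing and single-cell cloning. That route can fail when immortalized macrophages have a complete NLRP3 pathway, because the ion loss that follows Wnk1 deletion probably kills nulls by pyroptosis. Our parent has no caspase-1, so this route to death is already closed. Neither a change of line nor conditional deletion is needed.

1. We will transduce separate cultures with each guide and with a non-targeting control, then sort GFP-positive cells into individual wells.
2. We will expand 30–40 targeted clones. At a provisional null frequency of one in five, this should supply several. The probability of recovering at least one is 1 − (1 − p)^n, where p is the null frequency and n is the number screened. Because the planning figure is uncertain, our own first screen will replace it.
3. We will classify a clone as null only if sequencing shows disruption of both alleles and immunoblotting shows no WNK1. Blots will use a gradient gel, overnight cold transfer and a parental lane to show that this large protein transferred.
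4. We will size at least three null and three control clones before hypotonic challenge and at fixed intervals afterward, repeating the experiment on three days. Propidium iodide uptake will serve as a routine check of membrane integrity.
5. We will calculate fractional recovery as (peak volume − final volume)/(peak volume − baseline volume). Values will be averaged for each clone, and the genotype difference will be reported with its confidence interval.

If nulls are scarce, we will first examine delivery and cutting efficiency. If intact null cells recover poorly with both guides, we will interpret that as impaired volume regulation in this background.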